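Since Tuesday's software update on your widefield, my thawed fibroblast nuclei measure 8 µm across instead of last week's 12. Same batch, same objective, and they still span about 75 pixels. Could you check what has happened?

The pixel calibration has almost certainly changed, and your nuclei are fine. They span 75 pixels in both weeks, so the image on the camera is the same size. Last week's scale was 12/75, or 0.16 µm per pixel, and this week's is 8/75, or about 0.107.

That is a factor of 1.5, which suggests the software now assumes either a 60× objective in place of a 40×, or a 1.5× magnification changer that isn't actually engaged. I can't see the microscope's settings from here, but these steps should settle it in about ten minutes.

1. Open one raw file from each week in the same program and compare pixel size, objective name, magnification changer and binning. In Fiji, import with Bio-Formats and display the metadata. If both files say 0.16 µm per pixel, the analysis software is overriding the scale, so look for a global calibration.

2. Image a stage micrometer with your usual settings. A 100 µm interval should span about 625 pixels if the old scale is right, or about 940 if the update corrected an earlier error. The 50 µm smallest squares on a Neubauer hemocytometer will do if there's no micrometer handy.

3. Check that the objective assigned to that turret position and the magnification changer setting match the hardware, then check the camera adapter factor. Correct whichever is wrong, or enter the measured calibration manually, which may need administrator access. Restart and take a test image to confirm it was saved.

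4. Correct copies of the images taken since Tuesday. If the old scale is confirmed, multiply existing lengths by 1.5 and areas by 2.25. Redo scale bars and rerun any segmentation that uses size limits in microns, since it may have excluded the wrong objects.

You don't need to thaw more nuclei or repeat any imaging. Please send us the two files and the micrometer image, because other users' measurements since Tuesday may need the same correction.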